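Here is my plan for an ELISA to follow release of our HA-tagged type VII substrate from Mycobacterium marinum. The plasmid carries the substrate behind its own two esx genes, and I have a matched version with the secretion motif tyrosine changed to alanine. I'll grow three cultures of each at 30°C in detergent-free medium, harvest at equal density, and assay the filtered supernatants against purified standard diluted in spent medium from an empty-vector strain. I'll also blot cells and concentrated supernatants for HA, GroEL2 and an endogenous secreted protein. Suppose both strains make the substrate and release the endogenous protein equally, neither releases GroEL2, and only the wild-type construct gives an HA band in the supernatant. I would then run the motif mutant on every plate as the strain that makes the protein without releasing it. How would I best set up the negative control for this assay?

A useful negative here has to contain the tagged protein inside its cells, so that it has the same opportunity to leak as your test strain. An empty-vector strain cannot do that. The motif mutant can, provided the substitution really stops release, which is not guaranteed by sequence alone, since type VII substrates travel with partners that can contribute secretion signals. Your blots would test this directly, with the two esx genes present and under the growth conditions you will use.

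Could the mutant's supernatant lack a band for the wrong reason? Failure to make the protein is excluded by the equal cellular signal. A general disruption of secretion is unlikely when the endogenous protein comes out equally well. The absence of GroEL2 from both supernatants also argues against lysis as the source of the wild-type band.

Without detergent, M. marinum retains some exported proteins in its capsule, so the mutant protein could conceivably reach the surface and be spun down with the cells. That would matter if you claimed that it never crosses the envelope. You are measuring release into the medium, however, and protein stuck to the surface has not been released. Similarly, a released form that had lost its tag would escape the blot, but it would also escape an ELISA that depends on HA. The ELISA may detect traces or small tagged fragments that the blot misses, although concentrating the supernatants makes a large discrepancy unlikely. Your standard curve already has a zero in empty-vector spent medium, so any such signal would be apparent.

Given those results, I would confidently use the motif mutant as you propose. Run supernatants from its three cultures on every plate, grown, harvested, filtered and diluted alongside the wild type. Keep the empty-vector medium as the blank, and report the mutant's reading as the release that occurs without an intact motif. I expect it to sit at or near the blank, and I see no need to build another control strain.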